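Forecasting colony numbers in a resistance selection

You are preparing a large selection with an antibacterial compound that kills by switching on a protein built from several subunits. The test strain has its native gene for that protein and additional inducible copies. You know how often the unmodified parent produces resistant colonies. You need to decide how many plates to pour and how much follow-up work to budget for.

Most people first multiply the per-copy mutation frequencies and expect almost no target mutants. For acyldepsipeptides acting on ClpP in one engineered Bacillus subtilis strain, that is a large underestimate. Two extra copies leave resistance near the single-copy level of one per million cells, with only one copy mutated per colony. How far this extends to other species or proteins is not established, so check your own system.

1. Plate independent cultures of the parent and the induced strain together, at the same multiple of each one's minimal inhibitory concentration. Comparable colony numbers per viable cell mean masking has failed.
2. Measure target protein with and without inducer and compound, and base dosage on the treated cells. In the ClpP case, the drug induces the native copy far beyond the added ones.
3. Sequence every copy and promoter in each resistance class before searching elsewhere. Native clpP mutants are highly resistant, while added-copy mutants are intermediate.

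Unless your pilot shows masking, budget for the parent's frequency and assume that colonies are mutants of the known target.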